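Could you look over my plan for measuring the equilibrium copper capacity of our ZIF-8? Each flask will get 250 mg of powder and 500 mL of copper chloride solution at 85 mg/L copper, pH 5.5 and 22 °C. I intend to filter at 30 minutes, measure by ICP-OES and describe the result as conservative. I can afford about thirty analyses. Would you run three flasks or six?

Run three, and spend the spare analyses on other sampling times. At your loading, ZIF-8 can remove copper rapidly and then return part of it to solution. Your supposedly conservative figure could exceed equilibrium uptake by around 20–30%, and six agreeing flasks would not expose that. The mechanism is unsettled and results are mixed across labs, so look for it in your own flasks and apply no standard discount.

1. Set up the three flasks and a fourth without ZIF-8. Measure the starting copper concentration. The fourth flask will reveal losses unrelated to the powder.
2. Sample all four at about 10, 20, 30, 75 and 120 minutes and at 24 hours. Keep withdrawals small, filter them immediately and record the pH each time. Acidify for ICP-OES only after filtering.
3. Graph copper concentration against time. Look for a minimum followed by a rise larger than the spread among flasks.
4. If you see one, put an unacidified late sample through a finer filter, because ICP-OES also counts copper in fine particles. If the rise persists, treat it as release.
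5. Find where the concentration stops changing. That can take about 75 minutes under conditions like yours, but let your later samples confirm it.
6. Calculate q = (C₀ − C)V/m. With the initial concentration C₀ and plateau concentration C in mg/L, V = 0.500 L and m = 0.250 g, the answer is in mg/g.
7. List any uptake peak separately as transient. Don't trust a pseudo-second-order fit if uptake declines, since that equation can only rise.

If copper simply drops and stays down, use one sample at the earliest plateau time for future runs under these conditions. If it is still moving at the end, keep going or quote uptake with its contact time. If it rebounds and settles, report the late plateau as your capacity.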